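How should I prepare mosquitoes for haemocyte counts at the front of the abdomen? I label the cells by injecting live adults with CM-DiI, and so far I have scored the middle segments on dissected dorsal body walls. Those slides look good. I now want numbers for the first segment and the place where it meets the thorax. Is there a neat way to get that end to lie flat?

Leave that end attached and count through the cuticle of the whole mosquito. CM-DiI is selective for haemocytes while the animal is intact, but cutting near the thorax disrupts flight muscle, which then takes up the dye. Its fluorescence hides neighbouring cells, so your usual preparation will give too few. Picking the muscle off damages more fibres, and you cannot rely on rinsing or fixation.

Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS through a small puncture away from the area you will score. Keep the mosquito alive for 20 minutes at 27°C, then anaesthetise it with cold. Secure it on a slide with its back uppermost and its wings aside, without squashing the thorax. Count promptly within fixed landmarks, checking nuclei where you can see them.

There is no established correction for dissected slides. To measure your own loss, dissect some animals after counting, recount the same area and subtract the second number from the first. Even whole mounts may miss cells lying deep or under dark cuticle.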